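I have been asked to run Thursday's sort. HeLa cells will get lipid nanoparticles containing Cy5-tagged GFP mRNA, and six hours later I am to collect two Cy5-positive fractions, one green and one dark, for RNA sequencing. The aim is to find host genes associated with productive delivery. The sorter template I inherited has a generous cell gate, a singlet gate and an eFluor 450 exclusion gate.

What will actually land in my dark tube? These particles can injure cells within hours, leaving them full of cargo, nearly silent and lower in forward scatter. If I collect those, I could mistake an injury signature for the biology of delivery.

I can't count on the template, because eFluor 450 may pass roughly half of such cells. That is known only for HeLa at one dye dilution, so I will test our staining on particle-treated cells. A heat-killed control wouldn't answer the question.

Before sorting, I will plot Cy5-positive, GFP-negative singlets on forward versus side scatter beside untreated cells. An unfixed aliquot gets 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer, for 15–30 minutes at room temperature in darkness. I will dilute it in that buffer and run it unwashed. This pair should reveal virtually all the injured population.

Both sequencing fractions must then come from the main scatter cloud and be negative for both stains. I will record the low-scatter cells' frequency, uptake and expression separately. Only healthy dark cells are candidates for slow expression or poor escape.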